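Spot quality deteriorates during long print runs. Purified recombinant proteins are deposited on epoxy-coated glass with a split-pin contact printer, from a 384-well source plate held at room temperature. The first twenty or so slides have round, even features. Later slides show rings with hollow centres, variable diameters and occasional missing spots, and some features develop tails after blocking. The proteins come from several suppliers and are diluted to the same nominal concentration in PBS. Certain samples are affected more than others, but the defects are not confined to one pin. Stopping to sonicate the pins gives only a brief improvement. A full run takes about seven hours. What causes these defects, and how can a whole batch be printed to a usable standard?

The likeliest cause is evaporation from the source plate over seven hours, which explains why sonication helps only briefly. In order of priority:

1. Evaporation concentrates protein and salt and lowers well volumes, giving variable or missing spots. Cool the plate to just above the dew point, and swap in a fresh, sealed, centrifuged aliquot plate every hour or two.
2. Rapid drying leaves rings and crusts the pins. Hold humidity at 55 to 65%, and test PBS with 0.01% Tween 20 and 5% trehalose. Lengthen the wash cycles and dry the pins fully before reloading.
3. Supplier formulations differ in glycerol, carrier and aggregates, making some samples worse. Exchange these into a common amine-free buffer and spin before loading.
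4. Excess unbound protein smears into tails. Print at about 0.1 to 0.5 mg/ml, allow overnight binding, then plunge slides into plenty of agitated blocker.

To confirm, print fresh and seven-hour-old aliquots side by side with clean pins. If only the old ones fail, the plate is responsible. If both fail, check humidity and pin condition.

Before committing a batch, run a full-length trial with labelled control protein and compare early, middle and late slides. If quality still drifts, split the batch into runs of about twenty slides.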